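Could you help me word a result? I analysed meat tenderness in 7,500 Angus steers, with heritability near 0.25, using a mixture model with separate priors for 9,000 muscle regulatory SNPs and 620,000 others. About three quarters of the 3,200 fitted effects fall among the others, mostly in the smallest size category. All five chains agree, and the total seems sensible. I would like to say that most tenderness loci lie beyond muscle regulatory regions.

Hold that sentence until you know what your model does when the annotation is complete. BayesRC-type models can credit weak effects to linked SNPs in the bigger class. Sometimes a few hundred stray and sometimes thousands, with low heritability making it worse. Your outside effects could be misplaced, real or a blend. Chains can agree on a wrong split, and the total can still look right.

Here is my plan.

1. Save your mean counts by class and component as the target.
2. Generate replicate traits from all 7,500 steers' genotypes at heritability 0.25, drawing causal variants only from the regulatory SNPs. This run matters most.
3. Repeat with, say, a quarter, half and three quarters of them elsewhere.
4. Refit with unchanged classes and settings, and list all designs that reproduce the target.
5. Separately, sum inclusion probabilities in 50 kb windows. Well-supported large outside effects, in weak linkage disequilibrium with your annotation, make better evidence of missed loci.

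Should step 2 reproduce your counts, write that they demonstrate neither outside loci nor complete capture.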